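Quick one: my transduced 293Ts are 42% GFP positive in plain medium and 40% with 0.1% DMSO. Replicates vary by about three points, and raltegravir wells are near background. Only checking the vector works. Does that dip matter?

No, a two point dip is within your three point replicate variation, and 293Ts generally tolerate 0.1% DMSO well. Your vector works: about 40% of cells are green, and the near background raltegravir wells show that this reflects real transduction rather than carried over GFP or plasmid. Use the DMSO wells as the comparator for raltegravir and carry on.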